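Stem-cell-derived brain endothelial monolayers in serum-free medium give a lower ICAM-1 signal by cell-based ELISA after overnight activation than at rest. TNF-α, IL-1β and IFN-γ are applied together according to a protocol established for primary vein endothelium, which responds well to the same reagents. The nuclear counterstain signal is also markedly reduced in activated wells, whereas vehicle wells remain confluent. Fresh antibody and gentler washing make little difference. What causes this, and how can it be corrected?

The cytokine mixture is most likely killing or detaching the cells, so ICAM-1 per well falls even if expression per surviving cell rises. TNF-α and IFN-γ can be synergistically toxic, and the ng/ml doses suited to vein endothelium can be at least a hundredfold too high for some stem-cell-derived brain endothelium without serum.

Titrate the mixture at 1, 10, 25, 50 and 100 pg/ml of each cytokine, alongside your current dose, vehicle and TNF-α alone at 0.1 to 1 ng/ml, reading at 6 and 16 to 20 hours. For cells made by the extended endothelial culture method (EECM) and grown on chips, about 10 pg/ml each is a reasonable overnight dose, and 50 pg/ml can already cause cell loss. Your line and plate format may differ. Photograph the wells before washing, since gaps and floating cells at that stage confirm loss during treatment. Choose the mildest condition that clearly induces ICAM-1 while retaining about 90% of the vehicle nuclear count and continuous VE-cadherin junctions. Normalise ICAM-1 to the nuclear signal, but only in intact monolayers, because survivors of heavy loss are unrepresentative.

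If cells still detach, shorten the exposure, omit IFN-γ, or add 1 to 2% serum to all groups during activation. If they survive but fail to respond, extend the titration upward, measure ICAM-1 on live cells by flow cytometry, with vein endothelium as the positive control, and check their identity. Some brain endothelial differentiation protocols yield epithelial-like cells with weak adhesion molecule responses, in which case EECM is a better choice.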